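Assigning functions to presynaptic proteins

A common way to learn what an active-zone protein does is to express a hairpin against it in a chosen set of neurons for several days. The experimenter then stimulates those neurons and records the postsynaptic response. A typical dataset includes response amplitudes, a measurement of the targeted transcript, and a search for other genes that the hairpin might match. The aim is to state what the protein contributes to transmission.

Measure every close partner whose loss could give the same phenotype, with the same priority as the target. Partners can fall almost as far as if targeted themselves, which target checks and sequence searches cannot reveal. With fly Rbp RNAi, be prepared to lose about half the unc-13 mRNA, plus some cac and Rim.

Quantify these transcripts in sorted neurons against matched controls, and verify decreases by synaptic staining. Claim preservation only where the confidence interval excludes meaningful loss, and report any decline as a combined perturbation. Evidence comes from one neuron class, so test each new system.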